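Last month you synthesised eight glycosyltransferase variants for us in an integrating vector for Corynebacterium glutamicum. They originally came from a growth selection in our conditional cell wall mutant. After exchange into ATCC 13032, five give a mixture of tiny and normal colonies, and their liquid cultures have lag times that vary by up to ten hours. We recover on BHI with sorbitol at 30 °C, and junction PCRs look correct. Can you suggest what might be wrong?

The likeliest explanation is that those five variants provide too little activity as the sole chromosomal copy, and faster-growing suppressors or revertants are taking over. The tiny colonies would then be the true mutants, and the variable lag would reflect when a faster subpopulation arose. Your selection could have passed weak variants if they were expressed from a plasmid or helped by residual wild-type enzyme in the conditional mutant.

The other main possibility is a mixture of genotypes from the exchange. A second crossover can restore the wild-type sequence, and unresolved integrants can retain both copies, yet either may give correct junction products.

To distinguish these, restreak three tiny and three normal colonies from a couple of variants. From the same colonies, amplify the whole locus with primers outside the homology arms, sequence it, and check for loss of the vector marker. Normal colonies with wild-type sequence or retained vector mean you need further purification and screening by sequence. Normal colonies with only the intended allele suggest suppressors, particularly if tiny ones keep producing large ones, and genome sequencing of a tiny and normal pair should identify them. If both sizes are correct and restreak alike, suspect recovery stress, and standardise your inocula using exponential precultures.

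For the next attempt, keep 0.5 M sorbitol in all plates and broths, since wall-defective cells may struggle when it is withdrawn. Incubate for four to five days, pick small colonies deliberately, and freeze several independent isolates straight away. Start each experiment from those stocks, and plate the culture at the end to check for takeover.

If they remain unstable, do the exchange with an inducible wild-type copy present and deplete it only for measurements, or express the variants from a stronger promoter. Include a wild-type gene exchanged through the same vector, so you can separate each variant's effect from that of the construct.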